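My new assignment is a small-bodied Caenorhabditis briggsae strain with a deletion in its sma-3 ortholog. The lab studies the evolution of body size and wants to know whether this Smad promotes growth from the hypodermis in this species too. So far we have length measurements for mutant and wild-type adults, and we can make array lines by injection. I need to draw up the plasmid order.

I should order an elt-3 driver first and plan for co-injections from the outset. In C. elegans, the familiar rol-6 and dpy-7 promoters can function in hypodermis without restoring any length through a Smad. A similar failure here could tempt me to announce a species difference that was really a property of my construct.

The evidence is mixed even among C. elegans labs, and I cannot assume it transfers. I will confirm expression patterns with reporters in C. briggsae and compare elt-3 with a collagen promoter using an identical cassette.

The order also needs a native-promoter version to establish attainable rescue, plus versions for pharyngeal muscle and marginal cells. Whenever a hypodermal plasmid fails by itself, I will inject the pharyngeal set both with and without it. A clear increase from adding it would suggest that the hypodermis contributes after all.

For each of several lines, I will divide mean carrier length by mean sibling length, subtract one and multiply by 100. I will make sure both groups are laying before the final measurement.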